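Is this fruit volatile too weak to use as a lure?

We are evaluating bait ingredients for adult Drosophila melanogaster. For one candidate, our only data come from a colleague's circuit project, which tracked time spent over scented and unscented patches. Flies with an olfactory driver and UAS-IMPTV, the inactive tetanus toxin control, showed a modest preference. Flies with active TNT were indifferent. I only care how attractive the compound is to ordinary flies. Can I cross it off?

Measure the compound in flies that express neither toxin before you discard it. IMPTV cannot cut synaptobrevin, yet animals making it can respond less than non-expressing animals while still outperforming silenced ones. Your modest preference could reflect a good lure tested on partly impaired flies.

This has been seen in larvae responding to dilute pheromones, but it does not happen with every stimulus, and the suspected cause, indirect toxicity, is unproven. Here is how to find out for your adults.

1. Cross UAS-TNT to the empty landing-site stock corresponding to the driver. These offspring have no GAL4 and provide your baseline.
2. Run a dilution series on them and choose a dose from the curve. Attraction may peak at a low concentration, and a very high one can make an otherwise neutral compound attractive.
3. Test baseline, IMPTV and TNT flies side by side in matched backgrounds. Include the driver alone to check GAL4 itself.
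4. Score each arena as (scented time − unscented time)/total time, counting arenas as replicates. Call the three means B, I and T, respectively.
5. Obtain Tukey confidence intervals for B − T (the entire loss), B − I (the loss without cleavage) and I − T (the extra loss from synaptic block, assuming similar expression).
6. If I is low, test UAS-IMPTV without a driver. Poor attraction there suggests the insertion, leaky expression or background.

Judge the lure on B. If B exceeds I, the old data undersold it. If B is also modest across doses, you have grounds to drop it. Your colleague can credit silencing only to the extent that I exceeds T, and should confirm that with another silencer.

If you cannot run more flies, record "modest attraction in IMPTV-expressing adults; normal attraction is unmeasured and may be higher." There is no standard multiplier that recovers the missing value.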